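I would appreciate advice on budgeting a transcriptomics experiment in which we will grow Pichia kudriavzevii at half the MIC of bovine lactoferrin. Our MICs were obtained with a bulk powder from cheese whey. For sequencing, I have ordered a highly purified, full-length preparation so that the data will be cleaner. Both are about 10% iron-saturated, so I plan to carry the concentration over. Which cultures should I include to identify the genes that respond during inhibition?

Settle the dose before buying any sequencing. Whey powder may contain potent lactoferrin fragments, and full-length protein can be 8- to 16-fold weaker at comparable saturation. Your intended half-MIC could be just one thirty-second of the new material's MIC.

First, look for fragments in both products with 2 and 100 μg SDS-PAGE lanes and MALDI-TOF.

Second, prepare unmodified, low-iron and high-iron samples of each. For low iron, dialyse one day in pH 3 citrate and one in water. For high iron, add two ferric nitrilotriacetate equivalents per protein and dialyse. Recheck protein, and quantify iron by ICP-MS.

Third, determine all six MICs together in your culture medium, up to 1,024 μg/ml. Do not count on iron removal to rescue the purified product.

Finally, sequence cultures given each low-iron sample at half its own MIC, its high-iron partner at the same dose, and no lactoferrin. This helps separate source responses from iron responses. Evidence for the fragment explanation is thin, so test size fractions before attributing any genes to it.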